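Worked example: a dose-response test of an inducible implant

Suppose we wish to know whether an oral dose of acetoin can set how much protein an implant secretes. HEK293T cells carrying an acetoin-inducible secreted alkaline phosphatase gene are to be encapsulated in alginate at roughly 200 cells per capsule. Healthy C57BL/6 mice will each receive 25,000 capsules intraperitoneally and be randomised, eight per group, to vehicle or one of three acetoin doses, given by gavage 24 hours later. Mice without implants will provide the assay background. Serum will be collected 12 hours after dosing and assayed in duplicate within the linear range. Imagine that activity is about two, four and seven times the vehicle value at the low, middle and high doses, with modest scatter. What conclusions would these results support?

Alginate lets nutrients, acetoin and secreted phosphatase pass while keeping host immune cells from contacting the cells inside. Serum activity above the background of unimplanted mice therefore reports the implant's output, and the vehicle group shows its uninduced output.

Could the mice react against the human cells enough to distort the comparison? The experiment ends 36 hours after implantation, whereas an antibody response and fibrotic overgrowth of capsules take several days to weeks. Some early inflammation is likely, but every randomised group receives the same implant for the same time, so it would not create a stepwise rise with acetoin dose.

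The results support the conclusion that oral acetoin controls secretion from the implant in a dose-dependent way. With eight mice per group, modest scatter and readings in the linear range, the two-, four- and sevenfold increases represent a convincing graded response. Over the range tested, choosing the oral dose sets how much protein is in the circulation 12 hours later.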